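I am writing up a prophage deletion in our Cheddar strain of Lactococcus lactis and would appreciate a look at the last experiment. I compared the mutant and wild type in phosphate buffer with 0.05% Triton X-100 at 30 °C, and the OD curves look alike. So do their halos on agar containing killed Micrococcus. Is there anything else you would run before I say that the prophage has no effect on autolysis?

Yes, compare them at 37 °C without detergent before writing that sentence. Triton permeabilizes membranes and halos mainly report hydrolase activity, so both your assays could overlook a membrane-related change. The extra warmth matters because lactococci lyse slowly in plain buffer at 30 °C.

Grow at least three separate cultures of each strain to OD600 0.6. Spin at 5,000 × g for 15 minutes at 4 °C, wash once in 50 mM potassium phosphate at pH 7.0, and resuspend to 0.7. Test each suspension with and without your usual Triton at both 30 and 37 °C, on separate plates. Take readings every 15 minutes, subtract blanks, and plot the percentage of initial OD lost. Weigh each condition's strain gap against the spread among cultures, and rerun on a different day.

A gap confined to plain buffer, given your equal halos, would suggest membrane involvement, although that explanation is still a hypothesis from one strain family. A gap surviving Triton would point toward the wall or hydrolases. If both strains lyse substantially and still match, report no detectable effect under those conditions.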